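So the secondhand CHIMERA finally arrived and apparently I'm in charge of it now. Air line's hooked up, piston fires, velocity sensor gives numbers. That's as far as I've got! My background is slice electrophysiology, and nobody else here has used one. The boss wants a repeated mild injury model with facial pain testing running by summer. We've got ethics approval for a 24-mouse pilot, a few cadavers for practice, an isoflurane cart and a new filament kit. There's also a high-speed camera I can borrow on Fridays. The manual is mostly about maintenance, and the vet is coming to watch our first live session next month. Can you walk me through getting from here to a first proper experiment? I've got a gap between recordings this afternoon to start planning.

Aim for a small injury versus sham pilot with impacts centered over bregma, and start learning facial testing now, because it takes longer to master than the rig.

1. This afternoon, check your approved impact limits, analgesia and endpoints, read Namjoshi and colleagues' 2014 CHIMERA paper, and ask an experienced lab for a visit.

2. Calibrate pressure against velocity, with five to ten shots per setting. Confirm the piston mass: at 50 g, 0.5 J needs 4.47 m/s.

3. On Fridays, film cadavers, supine with the body strapped and head free. Ink the piston, confirm contact over bregma, and mark that head position against the eyes and ears. Hits about 5 mm forward can delay righting just as much yet leave facial thresholds near sham, though the exact tolerance is unknown. Inspect the skulls for fractures.

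4. Practice periorbital von Frey after three days of habituation, using the up-down method with roughly 0.008 to 2 g filaments. Get stable baselines before injuring anything.

5. Use four mice with the vet, starting at 0.5 J. Induce with 4 to 5% isoflurane, maintain near 2%, provide warmth, and log anesthesia duration and righting time. Agree beforehand on stopping rules for apnea, seizures and fractures.

6. Randomize the remaining twenty to four daily impacts, at 0.7 J if approved and tolerated, or sham with identical anesthesia and analgesia. Test blind on days 1, 3, 7 and 14 after the last impact.

Look for delayed righting and lower facial thresholds, since righting alone doesn't establish a pain model. If either is missing, recheck the contact point before raising the energy within your approval.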